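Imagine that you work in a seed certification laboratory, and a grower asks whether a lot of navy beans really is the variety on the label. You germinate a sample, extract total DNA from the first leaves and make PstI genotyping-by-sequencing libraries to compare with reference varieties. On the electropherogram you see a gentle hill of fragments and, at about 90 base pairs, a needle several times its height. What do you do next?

Many of you will say to remove the primer dimer. But you have measured only a length. Navy beans are common beans, and in their PstI libraries that needle is probably copied from mitochondrial DNA. We think the long Illumina primers anneal partially to it, although that mechanism is inferred. Purifying afterward cannot undo the competition in the tube.

So test six templates. Total and mitochondrial DNA should give the needle. Nuclear DNA, chloroplast DNA, lambda and water should not, and if those last two do, suspect your reagents.

Then take the template away. Put frozen, ground leaf in 100 mM Tris-HCl, pH 8, with 50 mM NaCl, 1% beta-mercaptoethanol and 0.5% Triton X-100, which dissolves organelle membranes. Ten minutes at 200 g gives you a nuclear pellet to extract.

Next, make weak pairing fail by annealing those long primers at 72°C. After two minutes at 95°C, alternate twenty seconds at 95°C with twenty at 72°C about 24 times, ending with five minutes at 72°C. Confirm that the needle drops and the hill stays. Only then should you gel-select 200 to 500 base pairs.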